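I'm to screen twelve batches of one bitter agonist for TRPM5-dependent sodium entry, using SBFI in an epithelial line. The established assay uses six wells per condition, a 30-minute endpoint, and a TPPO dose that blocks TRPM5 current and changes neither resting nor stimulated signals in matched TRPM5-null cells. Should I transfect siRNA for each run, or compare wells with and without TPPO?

The second option assigns a whole drug effect to one channel. That misleads when the drug also moves something else feeding the signal. In HGT-1 cells, 500 μM TPPO alone rivals 3 mM caffeine and roughly doubles the response in combination, possibly through other channels, so knockdown has to be the primary test there.

But an action independent of TRPM5 would survive its removal, and at our dose the null cells ignore TPPO, both at rest and under stimulation. Repeated transfections would guard against something this assay lacks.

I'll use TPPO at the established dose, keep the six wells and the 30-minute reading, and report how much of each batch's response it removes.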